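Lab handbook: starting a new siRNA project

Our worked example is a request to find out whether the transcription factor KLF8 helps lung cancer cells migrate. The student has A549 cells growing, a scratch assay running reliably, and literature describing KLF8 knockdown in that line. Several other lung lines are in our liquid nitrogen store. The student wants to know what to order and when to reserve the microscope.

1. Look up baseline expression before ordering or reserving anything. Take untreated or vehicle samples from several unrelated RNA-seq studies, because these were not selected for a finding about your gene. Flag treated controls and doubtful cell identities. KLF8 mRNA is nearly absent from untreated A549 cells despite the literature, so siRNA there will probably yield nothing or an off-target effect.

2. Convert each value to parts per million, using 1,000,000 × gene value / protein-coding total. Do the same for TBP, a modestly expressed housekeeping gene, since zeros mean little if such genes are also missed. Compare orders of magnitude, because counts, FPKM and TPM treat length differently.

3. Change the plan if values are consistently below about one part per million. This is a rule of thumb, but independent agreement deserves more weight than one functional paper.

4. Test our stock beside the other lung lines by intron-spanning qPCR. Include positive, no-reverse-transcriptase and no-template controls to reveal assay failure, genomic DNA and contamination. Read raw Ct values and calculate 2^−(Ct target − Ct TBP), because setting the control to one hides its faintness. A Ct in the mid-thirties, or five or more cycles behind TBP, is a rough warning.

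5. Check protein with an antibody validated on positive and negative lysates, since a plausible band may be another protein.

6. Begin only where expression is clear. Otherwise, move to an expressing line or overexpress against an empty vector. Overexpression shows whether KLF8 can drive migration, but leaves open whether cells normally need it.

7. Confirm protein loss, agreement between independent siRNAs, and rescue by an siRNA-resistant construct, to tie any phenotype to the target.

Low baseline RNA does not disprove published work. Stocks vary, scarce transcripts can function, and stimuli can induce genes. Convincing expression in our cells under assay conditions takes precedence.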